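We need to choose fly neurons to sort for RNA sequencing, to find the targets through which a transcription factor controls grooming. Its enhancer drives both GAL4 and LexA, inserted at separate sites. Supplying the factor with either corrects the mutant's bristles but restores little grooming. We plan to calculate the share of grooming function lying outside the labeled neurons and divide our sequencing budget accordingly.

Every rescued fly carries both the restored gene and the driver's enhancer fragment, and either can change its phenotype.

Let W be wild-type grooming, M mutant grooming and R rescued grooming. Suppose, for illustration, that effects add. Restoring the gene contributes G, while the driver costs C:

R = M + G − C.

The apparent share outside the labeled cells is then

(W − R)/(W − M) = (W − M − G + C)/(W − M).

Even when those cells suffice, so that G = W − M, this leaves C/(W − M). You could spend the budget chasing that remainder. Normal bristles cannot exclude it, because C differs between phenotypes. Neither can LexA, which carries the same fragment.

So measure D, grooming in gene-normal, background-matched flies carrying each driver alone at rescue copy number. Then C = W − D.

Because additivity is unverified, subtraction cannot settle the matter. Repeat rescue and knockdown without the fragment, using an unrelated driver that is harmless alone and has verified overlap. If rescue is complete and knockdown impairs grooming, sort that driver's factor-expressing neurons.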